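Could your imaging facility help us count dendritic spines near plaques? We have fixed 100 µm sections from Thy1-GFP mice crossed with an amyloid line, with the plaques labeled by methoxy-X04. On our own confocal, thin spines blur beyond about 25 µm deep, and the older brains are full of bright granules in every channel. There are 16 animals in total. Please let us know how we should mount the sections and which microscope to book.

This sounds feasible. Your best starting point is a confocal with a 63x glycerol objective (NA about 1.3), a 405 nm laser and spectral detection, using index-matched sections. Blurring beyond 25 µm usually reflects a mismatch between the immersion and mounting media, compounded by scattering. Two-photon imaging goes deeper but resolves thin spines less well, so it is only a fallback at this thickness.

Please prepare spare sections from one young and one old animal first:

- Take them through graded glycerol into about 80% buffered glycerol with antifade, and equilibrate overnight in the dark at 4 °C.
- Mount directly against a #1.5H coverslip with a 100 to 120 µm spacer and seal with silicone. Avoid hardening mountants, which flatten tissue, and solvent clearing, which can quench GFP.
- Bring a GFP-negative, unlabeled old section if you have one, as an autofluorescence reference.

The granules are almost certainly lipofuscin. Recording an empty red channel will identify them, and spectral unmixing can separate them from GFP. If they still obscure dendrites, test TrueBlack on a spare section, checking that GFP and methoxy-X04 survive and that quenching reaches your imaging depth.

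Book a half-day pilot. We would adjust the correction collar at depth, then collect stacks at about 70 nm pixels and 0.2 µm steps, with a one Airy unit pinhole, and deconvolve them. The channels should be acquired sequentially to limit plaque signal in the GFP image. If deep spines still blur, try SeeDB2S clearing with an oil objective of sufficient working distance, or restrict counting to the same shallow depth in every animal.

For the full study, aim for five to ten segments per animal within 20 µm of a plaque edge and as many beyond 50 µm, each about 30 µm long and matched for layer and branch order. Count blind and analyze by animal. Allow roughly three hours per brain, and hold off mounting the rest until the pilot works.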